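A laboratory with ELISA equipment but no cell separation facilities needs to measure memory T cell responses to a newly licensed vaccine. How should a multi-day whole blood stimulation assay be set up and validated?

Use diluted whole blood, stimulate it for six or seven days, and measure IFN-gamma in the supernatant by ELISA. This mainly detects CD4 memory responses and needs only a safety cabinet and a humidified CO2 incubator in addition.

Collect blood into sodium heparin, since EDTA inhibits activation, keep it at room temperature, and start cultures within about six hours. Dilute it to a final 1:10 in RPMI 1640 with glutamine and antibiotics, without added serum. Plate 200 µL per well in triplicate in round-bottomed plates, filling the outer wells with sterile water to limit evaporation.

Stimulate with the vaccine antigen as recombinant protein at 1 to 10 µg/mL, starting at 5 and keeping endotoxin below about 0.1 EU/mL in culture. Overlapping peptides (1 to 2 µg/mL each) work overnight but can give little IFN-gamma in week-long whole blood, probably because they degrade. This varies between labs, so before relying on peptides, compare them with protein in vaccinees, overnight and at day 7. Avoid the formulated vaccine, as adjuvant can trigger innate responses. Include a negative control with matched buffer or DMSO (ideally 0.1% or less), PHA at 5 µg/mL, and a recall antigen in the same format as your test antigen, such as tetanus toxoid for protein. Incubate at 37°C in 5% CO2, then remove about 150 µL without disturbing the cells and freeze it in two aliquots at minus 80°C.

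Optimise first in five to ten vaccinees and some unexposed donors, comparing three antigen concentrations, 1:5 and 1:10 dilutions, and days 3, 5 and 7. Fix the conditions that best separate the groups.

For validation, test 20 to 30 people before and two to four weeks after vaccination, and again at three to six months to confirm lasting memory. Subtract background and set the cut-off from unexposed donors, for example at their mean plus three standard deviations. Check ELISA spike recovery (80 to 120%), dilution linearity and quantification limits in culture supernatant. Assess operator, repeat-bleed and processing-delay effects, aiming for CVs below 15% for the ELISA and about 30% for the whole assay.

Reserve single reagent lots, assay each person's samples together, and include a pooled control supernatant on every plate. If CO2 is unavailable, or you only have peptides, overnight stimulation of undiluted blood in capped tubes is a good alternative, though weak responses may be missed.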